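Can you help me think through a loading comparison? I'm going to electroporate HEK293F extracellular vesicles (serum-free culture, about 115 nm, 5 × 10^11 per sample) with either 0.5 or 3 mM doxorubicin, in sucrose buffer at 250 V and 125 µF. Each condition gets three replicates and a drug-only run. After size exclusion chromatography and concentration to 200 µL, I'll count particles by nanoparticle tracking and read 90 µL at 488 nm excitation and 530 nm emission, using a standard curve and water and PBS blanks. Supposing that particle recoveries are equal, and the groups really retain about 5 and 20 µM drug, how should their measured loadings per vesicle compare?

With equal particle recovery, 20 versus 5 µM means four times as much drug per vesicle. In 200 µL, those concentrations correspond to 4 and 1 nmol, or roughly 4,800 and 1,200 molecules per vesicle if all the particles are recovered. Lower recovery would raise both figures by the same factor.

What could undo that is a signal from the vesicles themselves, since neither the water and PBS blanks nor the drug-only runs contain any. Equal numbers of vesicles would add the same background to both groups and compress the ratio. To bring fourfold down to threefold, that background would have to match about 2.5 µM doxorubicin.

That is a lot to expect from these samples. Purified vesicles contain little that fluoresces under 488 nm light. Their protein fluorescence is excited in the ultraviolet, their flavin content should be far below micromolar, and serum-free culture followed by size exclusion leaves little fluorescent material from the medium. They do scatter light, but ordinary emission optics reject most of it at a separation of 42 nm. Although 530 nm is on the weak, blue side of doxorubicin's emission, micromolar drug should still dominate. Even a background equivalent to 0.5 µM would give 20.5 divided by 5.5, or about 3.7-fold, which would be hard to distinguish from fourfold given the variation in particle counting.

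When you take the reading, put samples and standards in the same detergent. The standard curve describes dissolved drug, whereas doxorubicin packed inside intact vesicles quenches itself and would read low, especially at the higher loading. Lysis also removes most of the scatter.

Read that way, the straightforward expectation holds, and the 3 mM group should show about four times the loading per vesicle of the 0.5 mM group.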